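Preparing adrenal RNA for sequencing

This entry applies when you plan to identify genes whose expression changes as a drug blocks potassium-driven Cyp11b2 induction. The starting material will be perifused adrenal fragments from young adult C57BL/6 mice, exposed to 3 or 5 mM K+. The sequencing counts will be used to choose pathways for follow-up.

1. Collect from females. Their fragments roughly double Cyp11b2 mRNA at 5 mM, whereas male fragments show no detectable induction, leaving no blockade to study.
2. Pilot without drug, because the sequencing comparison depends on a working stimulus. Give one gland 5 mM for 90 minutes and hold its partner at 3 mM to control for that animal's baseline.
3. Calculate 2^(−ΔΔCt) against the partner gland by qPCR. A one-cycle drop indicates doubling.
4. Troubleshoot flat results, since sequencing cannot supply a missing response. Start drug treatments and libraries only after confirming induction.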